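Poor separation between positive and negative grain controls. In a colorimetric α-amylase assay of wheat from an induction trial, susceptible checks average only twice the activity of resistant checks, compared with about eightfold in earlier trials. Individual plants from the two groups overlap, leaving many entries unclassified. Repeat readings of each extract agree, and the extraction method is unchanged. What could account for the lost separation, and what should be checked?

The likeliest cause is weak or uneven induction of the susceptible checks. Agreement between repeat readings rules out reading noise, though not assay bias. First compare each check's absolute activity with earlier trials, to see whether the susceptible checks fell or the resistant ones rose.

- If the susceptible checks fell, treatment probably missed the sensitive stage or was too mild. For late maturity α-amylase, cooling usually starts around 25 to 30 days after anthesis, but warmer growing conditions bring the window forward. Check temperature logs and plot each plant's activity against thermal time at treatment and chamber position. Next time, tag individual spikes and treat them at a matched stage, typically for a week at about 18 °C by day and 12 °C by night.
- If the resistant checks rose, suspect sprouting or immature grain retaining pericarp amylase. Look for green grains and split coats over the embryo, and assay half grains, since early sprouting concentrates activity at the embryo end. Harvest fully ripe and keep water off the ears. Cooling after warm growth can also induce tall checks with 7B resistance, such as Halberd, Maringa and Chinese Spring. This may not hold everywhere, so compare cooled and uncooled plants. If only the cooled ones rise, base future cutoffs on lines that normally stay low after cooling, such as Hartog and Janz, and verify them in each run.
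- If blanks are high or the top readings plateau, the assay is compressing the range. Subtract extract blanks and run susceptible extracts at fivefold and tenfold dilution. Higher calculated activity after dilution means you need to dilute routinely or shorten the incubation. Replace the substrate if reagent blanks have risen.
- If a few plants behave like the opposite group, check labels and seed source, then genotype them or return to verified stock.

The quickest test is to extract retained check grain from a good trial alongside the current checks and assay them together. If the old grain still separates eightfold, the problem lies in the new grain. If it doesn't, fix the assay and retest.

If induction failed, don't move the cutoff or pass low entries as resistant. Treat clearly high, unsprouted entries as probably susceptible, and repeat the rest with eight to ten spikes each, two staggered treatment times and checks in every batch.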